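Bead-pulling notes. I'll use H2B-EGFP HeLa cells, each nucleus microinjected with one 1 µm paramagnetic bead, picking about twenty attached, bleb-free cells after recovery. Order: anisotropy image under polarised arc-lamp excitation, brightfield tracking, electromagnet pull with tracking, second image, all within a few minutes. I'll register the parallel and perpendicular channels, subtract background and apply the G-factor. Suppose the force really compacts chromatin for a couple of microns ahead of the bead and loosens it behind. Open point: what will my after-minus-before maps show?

Let's start with what each pixel measures. Polarised light preferentially excites suitably oriented EGFP molecules, and anisotropy tells us how much of that orientation survives until emission. Tighter chromatin restricts the motion of H2B-EGFP and should raise anisotropy, while loosening should lower it. Because we take a ratio, simply gathering more fluorophores into a pixel doesn't produce that change.

Could the bead disturb chromatin without a pull? Its static effects are in both images, so they subtract out. A 1 µm bead is also much larger than the chromatin mesh, and over a few minutes we expect it to jiggle by only a fraction of its diameter. To mislead us, that motion would have to reorganise chromatin over a couple of microns and repeatedly line up with the magnet across twenty cells, which is implausible.

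We should also consider the bead's own optical footprint. It displaces chromatin and scatters light, so moving it can leave paired spots in a difference map. Those should lie mainly at its old and new positions, which our tracking lets us mask. A response extending a couple of microns will reach beyond them.

Finally, crowding could increase energy transfer between EGFPs, which lowers anisotropy and opposes our signal. That needs tags within about 5 nm of each other. In a typical stable line, only a minority of H2B is tagged, and the spacing of tags on the same nucleosome changes little with compaction. We would expect this to soften the contrast more readily than reverse it.

So our maps should show a modest positive lobe extending a couple of microns ahead of the bead and a negative lobe behind, aligned with the pull and fading towards zero farther away. The pattern will be clearest once we mask both bead positions and align the cells by force direction.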